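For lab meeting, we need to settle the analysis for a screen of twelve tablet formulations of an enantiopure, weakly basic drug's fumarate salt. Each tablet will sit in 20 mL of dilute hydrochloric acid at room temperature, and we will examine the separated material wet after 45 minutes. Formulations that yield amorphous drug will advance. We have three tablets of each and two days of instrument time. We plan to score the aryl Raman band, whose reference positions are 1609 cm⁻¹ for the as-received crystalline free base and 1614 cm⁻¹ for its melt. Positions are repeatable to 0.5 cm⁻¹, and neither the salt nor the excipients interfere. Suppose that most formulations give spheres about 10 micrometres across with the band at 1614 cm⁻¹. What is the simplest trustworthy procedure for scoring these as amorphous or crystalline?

The usual procedure would assign 1614 cm⁻¹ to amorphous drug. The separation is 1614 − 1609 = 5 cm⁻¹, well beyond the repeatability, and salt and excipient interference is excluded. However, those references compare just one crystal form with a melt, whereas precipitation from acid offers other possibilities.

A racemic crystal is ruled out by the enantiopure drug, barring unlikely racemization under these mild conditions. Drying artefacts are avoided by measuring wet. Another polymorph or a hydrate remains possible, and hydrochloric acid could precipitate the hydrochloride, which the fumarate's lack of interference does not cover. Any of these might have a band near 1614 cm⁻¹, because its position reflects local environment and protonation rather than long-range order.

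Shape does not settle the matter either. Spheres suggest liquid-liquid phase separation, but crystalline spherulites are also round, and droplets can crystallize while keeping their outline. Agreement among formulations could simply mean that they all produce the same crystal.

Crossed polarizers test for order without needing a reference for each form, and 10 micrometre spheres are large enough to inspect. Amorphous spheres should remain dark inside as the stage rotates, while spherulites generally show a Maltese cross or bright texture. The 12 × 3 = 36 samples, at ten minutes each, need 360 minutes, comfortably within two days.

The plan is therefore to stagger the tablets and score each wet at 45 minutes by polarized light microscopy, using Raman to confirm that the spheres contain drug. Birefringent drug spheres count as containing crystals even at 1614 cm⁻¹, and dark ones count as provisionally amorphous. Because very fine crystallites can also appear dark, the one precaution is wet powder X-ray diffraction of the formulations about to advance, against an excipient blank.

Amorphous material seems somewhat more likely, but confidence is low from the band and shape alone, and high if microscopy and diffraction agree.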